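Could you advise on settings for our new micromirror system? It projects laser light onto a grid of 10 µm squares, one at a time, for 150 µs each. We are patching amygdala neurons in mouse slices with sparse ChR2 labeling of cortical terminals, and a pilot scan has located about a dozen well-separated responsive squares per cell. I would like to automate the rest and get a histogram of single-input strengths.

Most people would start by dimming each square until half the flashes fail, as with a stimulating electrode. An electrode, however, sends a full spike into a resting terminal. Marginal light on the terminal itself can produce late, poorly timed, miniature-sized currents, so your histogram could sit two- to threefold too low.

Program this routine instead.

1. Step each square from subthreshold energy upward, with 80–100 repeats per step and a detection window of 10 ms or more.
2. Graph failure rate, success size, latency and latency SD separately.
3. Assign each square the lowest energy at which size and failures are both flat and timing is sharp. Avoid a global setting, since requirements can differ about twentyfold.
4. At that energy, displace the square in 2 µm increments. Accept sites that fall silent within about one square's width. Extra light widens the activated area, so go no brighter.
5. Enter only plateau successes in the histogram.

Not every lab sees undersized threshold responses. Inspect your first few curves by hand, alongside miniature currents, to learn whether your synapses show them.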